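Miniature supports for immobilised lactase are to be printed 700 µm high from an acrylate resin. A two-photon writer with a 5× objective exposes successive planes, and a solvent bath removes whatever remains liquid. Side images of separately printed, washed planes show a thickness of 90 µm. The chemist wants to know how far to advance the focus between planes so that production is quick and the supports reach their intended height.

Choose the advance from washed, full-height blocks, then gain time by scanning faster. Exposure fades away from the focus, so a measured thickness h probably comprises a strong core c and weak margins. Planes touch when the advance s is below h, but would bond securely only when s is below roughly c. This model is unverified, yet the usable advance can be around h/5, and added dose should not be trusted to widen it. Because measuring h does not reveal c, sweep s from 90 µm down to 5 µm, develop the blocks, and keep the largest value that reliably leaves them undistorted and near 700 µm.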